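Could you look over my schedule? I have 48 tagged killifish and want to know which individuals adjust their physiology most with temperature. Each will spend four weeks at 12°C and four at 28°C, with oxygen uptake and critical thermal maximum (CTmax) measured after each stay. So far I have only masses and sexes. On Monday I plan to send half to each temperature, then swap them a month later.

Half your fish will reach their cold test with a warm past. A month after warm acclimation and testing, expect CTmax about 1°C higher and metabolism lower than otherwise, whereas earlier cold seems to leave warm readings alone. Balancing the orders only halves this bias.

Since you are ranking individuals, start everyone at 12°C, keeping constant-temperature controls for time and retesting effects. If you must retain both orders, allow six to eight weeks for cooling down to take effect. That duration is untested, so compare the orders separately at each temperature.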